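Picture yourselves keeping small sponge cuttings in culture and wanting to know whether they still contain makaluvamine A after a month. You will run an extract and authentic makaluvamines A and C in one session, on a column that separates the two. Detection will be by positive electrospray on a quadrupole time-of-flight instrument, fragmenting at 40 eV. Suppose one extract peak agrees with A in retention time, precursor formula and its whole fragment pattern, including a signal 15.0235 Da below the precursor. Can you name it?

Yes, you can, and I want you to see why. That gap of 15.0235 is a methyl radical, and there is a circumstance in which it fools people. They see it in an unknown and announce an N-methyl group. But makaluvamine I, fragmented in just this way, loses both a methyl radical and methane, and there is no methyl anywhere in that molecule. If the gap were all you had, you would leave the question open.

Now look at what you would actually have. The precursor at m/z 202.0975 gives you the formula. The retention time separates A from its isomer C. And the full pattern agrees with authentic material measured in the same session. Your knowledge of the N-methyl group comes from matching a compound whose structure is already known.

Should you remove the methyl-loss peak before scoring the match? No. However that fragment forms, the same compound produces it in the standard and in the extract, so it belongs to the fingerprint. Keep it in, and report makaluvamine A in your cuttings.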